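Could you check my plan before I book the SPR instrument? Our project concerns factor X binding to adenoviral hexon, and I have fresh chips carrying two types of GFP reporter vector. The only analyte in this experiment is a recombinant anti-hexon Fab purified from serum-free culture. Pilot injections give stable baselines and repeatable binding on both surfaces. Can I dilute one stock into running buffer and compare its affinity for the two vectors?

Yes, go ahead. A common stock can mislead when it is plasma-derived factor X, because contaminating factor Xa affects adenovirus types unequally. That reagent needs GGACK treatment (125 µM, 30 minutes on ice) and dialysis. You are injecting only a recombinant Fab, so there is no source of Xa and the inhibitor would add nothing.

Run at least four concentrations spanning the expected KD, repeating one. Correct for reference and buffer signals, fit each series globally with a 1:1 model, and compare koff/kon between vectors wherever the fits are good.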